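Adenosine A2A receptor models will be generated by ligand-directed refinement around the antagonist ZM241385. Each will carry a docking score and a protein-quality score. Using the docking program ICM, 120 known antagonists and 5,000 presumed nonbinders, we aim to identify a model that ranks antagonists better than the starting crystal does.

Screen models with varied contacts, because in ICM some refined A2A models with crystal-like poses lose to the crystal, while some with different poses beat it.

Take the best 25 by equally weighted, normalized scores. Cluster their residue contacts at about 0.6 Jaccard distance, which is 1 − (shared contacts / contacts in either). Screen every cluster's leader and the crystal.

Before excluding unusual poses, choose winners from equally sized crystal-like and unusual groups on half the compounds, then bootstrap their comparison with the crystal on the remainder. Use the crystal if it wins. Otherwise, exclude unusual poses unless one wins beyond noise.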